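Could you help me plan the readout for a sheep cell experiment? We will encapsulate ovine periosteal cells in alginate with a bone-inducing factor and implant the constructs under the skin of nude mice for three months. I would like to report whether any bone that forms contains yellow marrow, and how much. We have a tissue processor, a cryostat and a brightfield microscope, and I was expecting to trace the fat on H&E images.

Plan on using the cryostat, and divide the samples before anything enters the processor. Its solvents wash lipid out irreversibly, after which a clear space tells you little about what it held.

The reason for caution comes from rat periosteal organoids implanted in Matrigel under nude mouse skin. They form bone containing fat-like vacuoles that are negative for perilipin and Oil Red O. Retained gel is the leading interpretation, but it is unconfirmed, and lipid could have been missed. It is an open question whether sheep cells in alginate do the same at three months, so test for it as follows.

1. Fix each construct and allocate a portion to frozen sectioning. Allow no contact with alcohols or clearing agents, including storage in ethanol.
2. Obtain fatty marrow and carry it through every step with the constructs. Without it, a blank slide could simply be a technical failure.
3. Check that your perilipin antibody detects both sheep and mouse protein. A chromogenic detection system will suit your microscope.
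4. Cut neighboring sections from constructs and control, staining one for perilipin and the next with Oil Red O.
5. Accept spaces with a positive rim and lipid as adipocytes. Treat lipid without a rim as a possible oil cyst or fat necrosis.
6. When both stains are negative and the control is good, describe the spaces as non-adipocytic. Naming them as alginate would require showing the material inside them.
7. When the control fails, or rims appear without lipid, go back over the processing and stain again.

If you want to say that the sheep cells made the fat, add a sheep-specific marker, because the host can populate the cavities. Any sample with only H&E available should be described as having "clear vacuolar spaces of undetermined identity." For your yellow marrow figure, trace the confirmed adipocytes and divide their area by the cavity area.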